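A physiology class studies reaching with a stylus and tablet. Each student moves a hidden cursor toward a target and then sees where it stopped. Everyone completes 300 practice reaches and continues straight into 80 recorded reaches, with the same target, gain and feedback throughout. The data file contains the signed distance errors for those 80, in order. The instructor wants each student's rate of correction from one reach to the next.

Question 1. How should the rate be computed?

Fit e[t+1] − e[t] = b0 + b1·e[t] to each student's entire recorded series, where e is signed error. The rate is −b1, reported with its confidence interval.

Question 2. When would using every reach be misleading, and does that apply here?

It misleads when the record includes first exposure to a mapping. Large early errors in one direction then govern the regression and depress the rate, so it reflects learning the gain. The remedy in that case is to grow a window backward from the final reach and analyse the one with the narrowest confidence interval for robust mean error. Here, that learning took place during the 300 practice reaches, and nothing changed afterward. All 80 reaches can be used, and discarding some would just make the estimate less precise.

Question 3. Would a rate near one mean that a student corrects each miss completely?

It would not necessarily mean that. The rate is roughly one minus the lag-one autocorrelation, so independent errors produce it without any correction. Read it as an index, and compare it with rates from the same errors shuffled.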